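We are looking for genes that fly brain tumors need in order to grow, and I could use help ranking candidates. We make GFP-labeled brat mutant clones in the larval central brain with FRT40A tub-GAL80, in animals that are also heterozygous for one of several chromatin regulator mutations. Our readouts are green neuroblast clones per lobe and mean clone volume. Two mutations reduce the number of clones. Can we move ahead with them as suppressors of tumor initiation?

First find out which kind of clone has become rarer. Your counts can include lineages in which a neuroblast heritably silenced tub-GAL80 while remaining heterozygous for brat. Tumors caused by brat loss can raise this background, and some chromatin mutations lower it even in one copy. A candidate could therefore remove green lineages without preventing any tumors.

Repeat the crosses with a GAL4-independent marker distal to FRT40A on the GAL80 arm, or with a dependable Brat stain. Call loss of signal on coded images before measuring volume. Then recalculate number and size using only confirmed mutant clones, keeping any that look normal, and tabulate the failures for each cross.

Measure background separately for every candidate and the control. Count neuroblast clones per lobe without heat shock, entering zeros as well, and ideally add heat-shocked animals without FLP, because FLP leakage creates real clones. Hold the GAL80 insertion, GAL4 dose, age, food, and temperature constant.

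Simply subtracting those counts is unsafe here, since inducing tumors may itself change the background. Advance the candidates that reduce verified brat tumors.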